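The rd1 test is meant to keep an unwanted blindness mutation out of mouse colonies. It misses rd10, elsewhere in the same gene, so a purchased colony with slow retinal degeneration can pass and still produce rapidly degenerating pups.

A yeast vector can also carry a passenger. An easily missed transfer RNA gene in pESC-LEU is reported to suppress incorporation of a cross-linking amino acid, by an uncertain route, concealing protein contacts. Each stock does more than its description says.

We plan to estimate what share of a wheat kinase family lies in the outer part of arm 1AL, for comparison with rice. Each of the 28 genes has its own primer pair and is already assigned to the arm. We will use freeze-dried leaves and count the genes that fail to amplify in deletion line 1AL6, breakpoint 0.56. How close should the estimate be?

The count takes a stock's description as a full inventory, so anything unlisted will be absorbed into the result. The passenger here is leftover distal DNA, and each gene within it will be counted as proximal. Expect the estimate to risk being too low, making the family seem more centromeric than it is.

Line 1AL6 does retain some markers from the 0.61–1.00 bin. Neither the reason nor the rate is established, so no correction factor is available. Do this instead:

1. Score every gene on 1AL1 (0.17) and 1AL3 (0.61), with a euploid control and several known distal markers.
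2. Confirm that each loss in 1AL3 also occurs in 1AL1.
3. Count genes missing from both, regardless of bands in 1AL6, and report the share lying beyond 0.61.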